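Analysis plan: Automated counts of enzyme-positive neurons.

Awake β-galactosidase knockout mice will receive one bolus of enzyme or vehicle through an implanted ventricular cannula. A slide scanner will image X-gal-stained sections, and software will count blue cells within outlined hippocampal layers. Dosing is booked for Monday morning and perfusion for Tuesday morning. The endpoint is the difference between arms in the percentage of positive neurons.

Monday to Tuesday is only 24 hours, when activity from a ventricular dose still lies mainly around vessels. Hippocampal neurons need about two days to stain, despite the rapid turnover of cerebrospinal fluid, so accurate software could count almost none after a successful injection.

We will move perfusion to Wednesday morning, at least 48 hours after dosing, and exclude vessels from the counts. Because this timing is only loosely established, additional mice will be collected on Friday. Vessel-only staining will prompt later sampling before any verdict of failed delivery.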